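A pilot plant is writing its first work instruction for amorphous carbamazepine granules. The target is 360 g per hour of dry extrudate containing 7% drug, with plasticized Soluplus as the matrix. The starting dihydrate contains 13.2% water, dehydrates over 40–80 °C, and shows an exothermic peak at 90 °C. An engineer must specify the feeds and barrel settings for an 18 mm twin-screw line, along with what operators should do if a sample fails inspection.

1. Where should each ingredient enter, and why?

Polymer and plasticizer enter at the throat and are melted at around 140 °C. The dihydrate enters farther along, after the melt has cooled to roughly 60 °C, and meets a 90° kneading block straight away. Water loss leaves the drug disordered only briefly, so fluid polymer and intense mixing must be waiting for it. When all the powders warm together, recrystallization can outrun polymer softening.

2. What settings belong in the instruction?

The hydrate rate equals dry output times drug fraction, divided by one minus the water fraction. This gives 360 × 0.07 / 0.868 = 29.0 g/h, with 334.8 g/h of matrix. Begin at 200 rpm and keep the downstream zones and die near 60 °C.

3. Should operators add heat if polarized light reveals crystals?

They should try other remedies first, because heating moves the drug toward recrystallization. They should measure the melt, verify that the feed has not dried out, and then knead sooner or harder, or reduce the drug fraction. Other loadings and plasticizers need their own checks, as experience is limited.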